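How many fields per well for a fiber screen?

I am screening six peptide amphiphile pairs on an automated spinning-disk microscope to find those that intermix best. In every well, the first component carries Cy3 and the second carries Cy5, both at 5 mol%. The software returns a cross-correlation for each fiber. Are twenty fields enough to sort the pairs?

Spend the extra microscope time on wells with the dyes reversed. Which monomer carries which dye can change the mean and shape of the correlation distribution, even at your loading with labels distant from the β-sheet. Extra fields cannot remove that bias. Analyze both arrangements separately, and abandon sorting by images if reversal reorders pairs or rivals their differences. Sort qualitatively using unlabeled samples, looking for two agreeing signs of mixing: circular dichroism that departs from the composition-weighted pure signals, and converging hydrogen/deuterium exchange kinetics of the two monomers by mass spectrometry.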